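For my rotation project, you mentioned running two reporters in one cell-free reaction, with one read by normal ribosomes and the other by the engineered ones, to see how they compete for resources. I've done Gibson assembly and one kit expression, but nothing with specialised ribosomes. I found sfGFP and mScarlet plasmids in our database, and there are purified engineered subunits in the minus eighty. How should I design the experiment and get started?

Start by getting each reporter working alone. Ask whoever made the subunits for their anti-Shine-Dalgarno sequence and a validated matching binding site, then Gibson that ahead of sfGFP, whose brightness suits the weaker channel. Keep a standard site on mScarlet, with T7 promoters on both.

Use PURE with separately supplied ribosomes. Try 10 µL reactions at 37 °C with 1 µM normal ribosomes, 0.5 µM each of engineered 30S and added 50S, and 2 nM plasmid, reading for four to six hours. Test each reporter with and without engineered subunits to measure cross-reading, and include a no-DNA blank. Even validated sites leak in some setups, so check that normal ribosomes alone make little sfGFP. You need isolation both ways, so also test mScarlet with only engineered 30S and 50S.

Then fix one plasmid and titrate the other from 0 to 10 nM, in triplicate. Repeat with a competitor lacking a binding site to isolate transcription costs. Normalise each colour to its solo reaction, since mScarlet matures more slowly.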